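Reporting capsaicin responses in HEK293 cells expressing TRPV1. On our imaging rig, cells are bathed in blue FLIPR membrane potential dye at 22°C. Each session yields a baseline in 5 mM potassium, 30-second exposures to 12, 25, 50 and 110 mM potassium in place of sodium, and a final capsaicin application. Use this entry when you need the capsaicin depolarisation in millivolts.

1. Subtract background and divide by baseline to obtain F/F0, because background flattens responses.
2. Regress ln(F/F0) on ln(K/5) for steps exceeding 10 mM, leaving the intercept free. Use this Nernst slope as |z|, because guessed Goldman-Hodgkin-Katz permeabilities can halve your answer.
3. Look for roughly 0.6–0.7, although supporting data are sparse. A slope of at least 1 suggests underestimated voltages.
4. Confirm anything well below 0.6 by patch clamp before proceeding. HEK cells are not always K⁺-dominated, so changes could be overstated twofold or more.
5. Calculate capsaicin's ΔV = (25.4 mV/|z|) × ln(F/F0), since fluorescence rises exponentially with voltage.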